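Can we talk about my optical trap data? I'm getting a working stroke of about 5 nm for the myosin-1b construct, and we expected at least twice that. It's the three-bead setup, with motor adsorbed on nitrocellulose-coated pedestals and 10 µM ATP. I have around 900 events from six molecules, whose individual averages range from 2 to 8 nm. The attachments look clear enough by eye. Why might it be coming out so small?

My first suspect is the attachment to nitrocellulose. Adsorbed motors land in random orientations, and part of the lever can stick down, shortening the effective stroke. That would fit your 2 to 8 nm spread. I'd switch to anchoring through a C-terminal biotin and streptavidin, or an antibody to a tail tag, on a blocked surface.

Check how much of that spread is noise, though. Each event includes the dumbbell's thermal displacement, so with a standard deviation around 10 nm and 150 events, each mean is uncertain by about 0.8 nm. Your range is larger than that explains. Also confirm that you assigned actin polarity separately for each dumbbell.

Next I'd suspect calmodulin loss, which leaves the long myosin-1b neck floppy. Some of its IQ motifs bind weakly, so keep about 10 µM calmodulin and 1 mM EGTA in the motor dilutions and final buffer. Make sure your expected stroke refers to the same number of IQ motifs, since splice isoforms differ.

The measurement can also shrink the stroke. Compliant bead-actin links absorb some movement, so pretension the dumbbell to a few piconewtons and check the calibration. Myosin-1b also moves in two substeps, with the second accompanying ADP release, so averaging whole events underestimates the total. Before collecting more, detect events by bead covariance and make ensemble averages aligned to their starts and ends. If the level just before detachment approaches 10 nm, the motor is fine and the analysis explains it. Dropping to 1 to 2 µM ATP will lengthen that final state if it's hard to resolve.

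If the final level is still small, compare adsorbed and specifically anchored motors with excess calmodulin, aiming for ten or so molecules each and treating each molecule as one replicate. Larger, more consistent strokes with the anchor would confirm the surface as the cause.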